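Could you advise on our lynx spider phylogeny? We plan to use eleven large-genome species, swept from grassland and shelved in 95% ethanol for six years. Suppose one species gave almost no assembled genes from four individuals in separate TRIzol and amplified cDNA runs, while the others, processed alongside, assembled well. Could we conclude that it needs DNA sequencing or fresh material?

Giving up on stored material is often hasty, because a measurement can succeed on fragments that outlast the treatment. Spiders kept for years in this ethanol can yield thousands of shared genes, probably because dehydration slows RNA breakdown.

That mistake, though, depends on assuming the loss without measuring it. You would have tried the direct route repeatedly, with the other species showing that the procedure worked. Repeated failure is exactly when switching is appropriate.

So yes, draw that conclusion for this species. Collect it fresh or sequence its DNA, with no further RNA attempts on that lot, and keep the other ten transcriptomes.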